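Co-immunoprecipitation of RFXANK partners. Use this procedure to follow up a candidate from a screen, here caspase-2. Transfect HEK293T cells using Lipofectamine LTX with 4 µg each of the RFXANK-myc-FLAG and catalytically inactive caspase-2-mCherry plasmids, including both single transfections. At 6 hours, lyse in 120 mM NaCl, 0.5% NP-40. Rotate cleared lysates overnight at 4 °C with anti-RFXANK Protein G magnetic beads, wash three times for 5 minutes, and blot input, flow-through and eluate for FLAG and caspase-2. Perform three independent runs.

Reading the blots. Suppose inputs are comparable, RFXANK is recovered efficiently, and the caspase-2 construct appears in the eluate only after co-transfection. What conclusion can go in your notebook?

Six hours allows only modest expression, and mild lysis may leave some of either protein in the nuclear pellet, but your inputs and RFXANK recovery show that enough reached the soluble fraction. The inactive caspase cannot process itself, and the intact fusion, roughly 75 to 80 kDa, runs clear of eluted antibody chains.

During capture, the fusion could stick to the beads or antibody and survive washing. That would also happen in the caspase-only sample, whose eluate is blank despite comparable input. Binding of mCherry to RFXANK itself is not formally excluded, but this soluble, monomeric tag would have to hold on through three washes, and nothing here suggests such an affinity. An mCherry-only co-transfection would close that small gap.

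The proteins could also meet during the overnight rotation, after lysis has mixed the compartments, or travel together through a bridging partner. Both are plausible and limit what you can say about where and how they bind, but recovery still depends on RFXANK.

You can write: "Catalytically inactive caspase-2-mCherry specifically co-immunoprecipitates with RFXANK-myc-FLAG from co-transfected HEK293T lysates, supporting the association identified in the screen. Direct binding and association at endogenous levels were not tested."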